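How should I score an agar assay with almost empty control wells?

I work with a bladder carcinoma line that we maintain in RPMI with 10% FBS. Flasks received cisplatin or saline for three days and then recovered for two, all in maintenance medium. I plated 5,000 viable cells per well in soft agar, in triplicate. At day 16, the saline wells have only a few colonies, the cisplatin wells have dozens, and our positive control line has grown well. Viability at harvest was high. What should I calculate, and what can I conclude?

Compare cisplatin directly with saline, as you normally would.

Sparse controls can mislead when cells have spent the days before harvest in reduced serum. That history can suppress a competent line despite full serum in the agar, although the evidence is limited to one line. In that situation you would add untreated cells grown in full serum. Your cells stayed in 10% FBS during both exposure and recovery, so the saline flasks already provide that reference. With good viability and a working positive control, the straightforward reading is that your line forms few colonies under these assay conditions.

1. Confirm from your plating records or images that both arms started as single cells, since clumps can be mistaken for colonies.
2. Choose one minimum colony size and apply it to all the day 16 wells, preferably with the labels hidden. Check that each object is multicellular, because cisplatin can leave very large single cells.
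3. Calculate each well's efficiency as colonies divided by the 5,000 viable cells plated. Multiply by 100 if you want a percentage.
4. Average the three wells in each arm. They are technical replicates and together count as one experiment.
5. Subtract saline efficiency from cisplatin efficiency, and show both values alongside the difference. Avoid a fold change, because one or two extra colonies in a nearly empty control would move it greatly.
6. Repeat with independent cultures on the same schedule. Harvest both arms identically, count each suspension three times, and keep the large survivors in your counts. Report the mean difference across experiments with a confidence interval.

If the difference holds, conclude that the cisplatin survivors form colonies without anchorage more efficiently than the saline-treated cells. You do not need extra serum arms to support that statement.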